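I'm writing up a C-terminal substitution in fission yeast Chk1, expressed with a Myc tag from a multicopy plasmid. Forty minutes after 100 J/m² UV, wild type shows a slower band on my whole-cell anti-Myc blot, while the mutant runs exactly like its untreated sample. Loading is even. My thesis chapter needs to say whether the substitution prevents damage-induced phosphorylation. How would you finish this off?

Immunoprecipitate Chk1 from 10 mg of extract, then blot for phospho-S345 and Myc before deciding. Little multicopy Chk1 shifts, and your substitution could make real phosphorylation invisible even beside a shifting wild type. Process untreated and irradiated mutant, wild type, S345A and empty vector, keeping extracts cold with phosphatase inhibitors. Even a weak induced phospho-band means yes if it repeats. Without one, claim "no detectable S345 phosphorylation" only if Myc recovery is comparable to wild type, wild type responds, and the negative controls are clean. Low recovery leaves your question unanswered.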